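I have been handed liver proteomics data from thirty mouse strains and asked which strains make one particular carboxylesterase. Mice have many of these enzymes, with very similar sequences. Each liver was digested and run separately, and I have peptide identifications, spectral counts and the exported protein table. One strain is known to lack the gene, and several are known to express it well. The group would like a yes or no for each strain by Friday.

Above all, I need to judge each strain on two things together: how much of this enzyme's distinguishable sequence appears, and how strong those same peptides are compared with other strains. Real protein should give substantial signal along its length. A liver without the gene can still yield several weak "unique" peptides, possibly through carryover or misassignment from relatives, even at a 1% false discovery rate. Accepting two peptides could therefore make every strain positive, and demanding zero might make none negative. My deletion strain will show whether our runs have such background.

I will keep peptides matching only this family member and map them onto the mature protein. The residues they cover in at least one strain form my scorable region. Each strain's coverage is then 100 × residues covered by exclusive peptides / scorable residues. I cannot use the exported figure, which usually includes shared peptides.

Next I will choose non-overlapping exclusive peptides spanning the region, compare each across strains, and plot coverage against their mean count. If two groups appear, my cutoffs go in the gap. Nearly complete, consistently strong signal means present. Patchy traces mean absent, even with several identifications. Anything else stays unresolved, including strong but partial signal, which might reflect a divergent allele, truncation or fusion. If I get a continuum, I will just report abundance.

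I should repeat all this for an abundant carboxylesterase expected in every strain. If it drops along with my target, I will suspect loading or run quality.

These separate runs suit the approach. In a mixed tandem mass tag batch, negatives can look almost fully covered, and I would need intensities against known negatives in that batch.

The approach has unknown error rates, so I will request genomic or antibody confirmation of representative calls. My report will define absent as no convincing evidence of intact protein, since very low expression could look the same.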